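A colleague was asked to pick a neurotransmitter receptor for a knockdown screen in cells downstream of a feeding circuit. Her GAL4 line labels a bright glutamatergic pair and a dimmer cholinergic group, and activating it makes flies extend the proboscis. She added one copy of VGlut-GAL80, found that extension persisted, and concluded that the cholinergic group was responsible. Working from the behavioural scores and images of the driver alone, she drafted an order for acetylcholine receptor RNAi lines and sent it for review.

The order should wait for one imaging experiment. The choice of receptors assumes that the glutamatergic pair stopped expressing the activator, and nothing collected so far shows this. GAL80 represses by binding GAL4, so a cell can be truly glutamatergic and still make too little GAL80 to block a strong driver. The pair's brightness and the single GAL80 copy both make escape plausible. If it escaped, the behaviour could depend on glutamate, and the screen would test the wrong receptors.

She should image a membrane reporter in the tested genotype alongside siblings without GAL80, using the same settings and transmitter markers to identify the cells. She should follow the pair's axons as well as looking for its cell bodies.

If the pair is dark and the cholinergic group remains labelled, the order can go ahead. If the pair persists, she should try two GAL80 copies or another GAL80 active in those cells, image again, and retest proboscis extension. Until then, both groups remain candidates. Successful use of VGlut-GAL80 with another driver would not answer the question.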